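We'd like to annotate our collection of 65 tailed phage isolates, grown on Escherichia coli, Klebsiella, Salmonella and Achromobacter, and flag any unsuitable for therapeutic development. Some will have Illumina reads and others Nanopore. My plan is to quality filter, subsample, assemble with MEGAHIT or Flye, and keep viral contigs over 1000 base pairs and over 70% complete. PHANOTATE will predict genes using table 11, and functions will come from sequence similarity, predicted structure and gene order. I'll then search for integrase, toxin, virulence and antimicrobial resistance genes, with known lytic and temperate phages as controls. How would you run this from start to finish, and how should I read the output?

The workflow starts with trimming and filtering, then subsampling to roughly 100-fold coverage, since excessive depth can fragment assemblies. Illumina reads go to MEGAHIT and Nanopore reads to Flye, followed by polishing to limit false frameshifts. CheckV, the assembly graph and read mapping then establish completeness and whether each isolate contains one dominant phage. Additional contigs should be examined for host DNA, induced prophages or mixed stocks.

One concern at gene calling is stop codon reassignment, which would make table 11 split genes. It occurs mainly in certain gut phage lineages associated with Bacteroidota and Firmicutes, and is unlikely among isolates grown on these four hosts. It would also be conspicuous, giving fragmented core genes and unusually low coding density against a typical value of roughly 90%. Table 11 is appropriate, with alternatives worth trying only for such outliers.

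A second concern is that a genome only 70% complete could lack the very gene being screened for. Purified isolates at good depth usually assemble completely, so this should affect few samples. The cutoff is fine for retaining contigs, provided incomplete genomes are finished before being cleared.

After PHANOTATE, Pharokka, Phold and Phynteny can supply sequence, structure and gene-order annotations, with CARD and VFDB supporting the safety screen. The temperate controls should be flagged and the lytic controls should pass. Weak hits need inspection of alignment coverage and context, since ordinary phage recombination or metabolic enzymes can attract misleading labels.

The plan should work as proposed, giving mostly complete genomes with recognizable structural, replication and lysis genes and many hypothetical proteins. A convincing toxin, virulence or resistance gene, or a lysogeny module such as an integrase with a repressor, marks an isolate as unsuitable. Incomplete, mixed or ambiguous results mean it should be held for review. A complete genome without flags is a candidate for host-range, lysogeny and transduction testing, and should be reported as having no known undesirable genes detected.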